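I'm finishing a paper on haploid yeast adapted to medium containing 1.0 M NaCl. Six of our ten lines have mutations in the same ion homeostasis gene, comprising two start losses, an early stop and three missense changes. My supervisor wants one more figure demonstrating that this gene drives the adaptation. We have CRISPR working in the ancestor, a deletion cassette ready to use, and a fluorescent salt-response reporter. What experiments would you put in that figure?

Mutation lists like yours arise because selection retains whichever changes improve growth in salt. It could be retaining alleles with residual or altered activity while eliminating true nulls, even though some survivors look thoroughly broken. Your deletion could therefore be salt sensitive although you have the right gene. The frequency of such reversals is unknown, so check directly.

Center the figure on exact reconstructions. Use CRISPR to place a start loss, the stop and a missense change separately at the ancestor's native locus, with no other edits. Spot tenfold dilutions beside the ancestor and corresponding evolved clones on your 1.0 M NaCl medium and on unsalted medium. A reconstruction matching its clone establishes sufficiency. Add the deletion as a comparison row, and call it equivalent only if it matches on salt. The reporter cannot decide this, because strains with opposite salt phenotypes can activate it alike.

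For a second panel, backcross and show whether resistance segregates two to two with the mutation. If reconstruction recovers only part of the resistance, use those progeny to map the rest.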